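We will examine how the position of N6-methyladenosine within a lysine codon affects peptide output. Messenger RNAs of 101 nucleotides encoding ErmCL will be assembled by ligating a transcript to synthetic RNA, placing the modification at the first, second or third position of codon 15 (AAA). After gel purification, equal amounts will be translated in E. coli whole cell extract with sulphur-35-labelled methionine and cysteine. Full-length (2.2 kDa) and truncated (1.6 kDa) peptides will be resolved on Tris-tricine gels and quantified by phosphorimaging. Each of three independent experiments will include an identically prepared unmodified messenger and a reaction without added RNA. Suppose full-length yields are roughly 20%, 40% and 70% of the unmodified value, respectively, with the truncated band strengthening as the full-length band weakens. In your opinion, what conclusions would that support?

Let's start with what differs between our lanes. The messengers share their length, sequence and preparation, and we compare the same full-length peptide throughout, so labelling and gel recovery should cancel. The reaction without RNA identifies bands that the extract makes on its own.

What might not cancel is messenger survival, since the extract contains nucleases. To explain our yields, a single methyl group would have to cut the working lifetime as much as fivefold, and by different amounts at three adjacent positions. That is a lot to ask in E. coli, which lacks the dedicated N6-methyladenosine reader and decay machinery of eukaryotes. More tellingly, losing template should weaken both bands together, whereas our short band strengthens. Its 1.6 kDa size fits roughly fourteen residues, so ribosomes are starting, reaching the region of codon 15 and failing to continue. Cleavage of the messenger under a paused ribosome could contribute, but that would itself follow from slow decoding.

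We should also ask whether we supplied shortened templates, because unligated transcript could give a short peptide. It would have to make up much of the modified preparations and little of the control, in the same order across experiments. After gel purification of the full-length RNA, that is unlikely.

So we can reasonably conclude that N6-methyladenosine in this AAA codon impedes elongation in a position-dependent way, most strongly at the first position (about 80% less full-length peptide), then the second (60%) and then the third (30%). The truncated product supports stalling or premature release at or near the modified codon. These percentages describe yields in this message and extract, and are not decoding rates. The gel also leaves open which step is impaired, how the short peptide is released and whether lysine is always the residue inserted.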